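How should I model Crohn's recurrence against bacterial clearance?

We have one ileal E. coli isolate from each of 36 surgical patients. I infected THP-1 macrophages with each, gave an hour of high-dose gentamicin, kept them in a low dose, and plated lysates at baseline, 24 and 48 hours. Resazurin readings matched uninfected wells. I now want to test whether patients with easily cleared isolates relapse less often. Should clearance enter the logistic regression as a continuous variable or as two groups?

Your cells sat in gentamicin throughout, so any bacterium that left a macrophage alive died in the medium and was scored as cleared. Your predictor therefore mixes killing with exit. Losing a tenth of the population every two hours, compared with a hundredth, would open a roughly threefold gap if sustained for a day. Resazurin cannot exclude this, because a few dying cells can eject bacteria while the well reads normal.

Keep the predictor continuous, but find out what it measures first:

1. Repeat the infections, washing and lysing baseline wells after the high dose to get L0. Keep separate wells in low-dose gentamicin for several harvests.
2. Two hours before each harvest, wash at least twice and add antibiotic-free medium. Plate the last wash to detect carryover.
3. At harvest, collect all the supernatant before any washing. Plate it, spinning it down if sparse, to get released colony-forming units per well, S.
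4. Lyse and plate that same well to get L.
5. Check every isolate for division in your assay medium, which would inflate S. Plate macrophage-free supernatant at intervals or watch it under a microscope, since optical density can miss the first divisions. Shorten the window if bacteria multiply within it.

Calculate retention as L/L0, release as S/(S+L), and total recovery as (S+L)/L0. Low retention with little release is consistent with clearance. Low retention with substantial release does not justify the label "easily cleared".

If release stays low and similar across isolates, fit your model with log retention. Otherwise, examine recurrence against both retention and release, and avoid attributing an association to killing. Substituting total recovery will not fix the problem, because it omits everything that exited and died before the window.

Evidence on release rates comes from few isolates in one cell line, so your own plates must show how much it matters here. Whether the same happens in the ileum is unknown.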